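A flask of mutant hamster cells, supposedly unable to make the surface sugar heparan sulfate, can fill with sugar producers within weeks. Their origin is unknown, I read, but once they dominate, this negative control binds proteins much as its parent does. My note to myself is that a culture comes to consist of whatever thrives in it, regardless of the label.

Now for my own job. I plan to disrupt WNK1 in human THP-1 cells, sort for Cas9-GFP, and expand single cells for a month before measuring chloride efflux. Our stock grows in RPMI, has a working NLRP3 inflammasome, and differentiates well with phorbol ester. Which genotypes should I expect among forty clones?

That month lets survival decide what I see. My nulls correspond to the sugarless mutants, and cells retaining WNK1 to the producers, although separate wells mean that I would get missing colonies instead of a takeover. So subcloning, which cleans up the hamster stock, won't help me.

WNK1 limits the ion loss that triggers NLRP3, and immortalized mouse macrophages without it probably die by pyroptosis. I therefore suspect I'll get mostly wild types and heterozygotes, and be tempted to blame the guides.

In the mouse lines, an intact inflammasome appears to select against nulls, while parents lacking NLRP3, ASC or caspase-1 give roughly 20%. To learn whether THP-1 behaves similarly, I'll edit an ASC-deficient derivative alongside, check that early editing is comparable, and sequence and blot 30–40 clones of each. If I'm right, nulls should turn up mainly in the derivative, and I'll measure efflux in those against control clones from the same parent.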